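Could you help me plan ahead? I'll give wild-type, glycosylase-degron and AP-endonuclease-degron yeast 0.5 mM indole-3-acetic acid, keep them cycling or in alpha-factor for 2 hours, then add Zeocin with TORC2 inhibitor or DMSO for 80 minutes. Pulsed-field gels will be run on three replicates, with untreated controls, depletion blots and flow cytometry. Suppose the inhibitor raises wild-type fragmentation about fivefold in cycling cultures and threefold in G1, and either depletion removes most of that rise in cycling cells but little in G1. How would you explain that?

Zeocin produces direct strand breaks, abasic sites and oxidised bases. Glycosylases and AP endonucleases can turn closely opposed lesions into double-strand breaks, so protection by either depletion in cycling cells fits sequential action in one pathway. Persistence in G1 suggests another route, provided the difference survives the steps between cell and gel.

The first question is whether the enzymes actually disappear in G1. Residual protein could sustain incision, but SCF-dependent auxin degradation works in G1, and two hours is normally ample. Comparable depletion on the blots would make this explanation unlikely.

Next, unincised abasic sites could break during warm plug digestion and conceal protection. To explain the pattern, those sites would have to be both inhibitor-dependent and largely specific to G1, since identically processed cycling samples show protection. Some background is plausible, but a dominant contribution is less so.

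Finally, replicating chromosomes remain in the wells, while breakage can release linear fragments from them. This can distort fold changes in cycling cultures, so fivefold versus threefold should not be read as a precise difference in break numbers. It would mimic protection only if both depletions substantially changed cell-cycle distribution or trapping, which flow cytometry and the well signal should reveal.

With those checks satisfactory, the likeliest explanation is that TORC2 inhibition promotes fragmentation without requiring replication, but the enzyme requirements vary with cell-cycle state. Cycling cells rely mainly on the glycosylase and AP endonuclease sequence, whereas neither set alone is limiting in arrested cells. There, glycosylase-associated lyases and AP endonucleases may substitute for each other, or breaks may arise or persist independently of both. Depleting both sets together in G1 would distinguish these possibilities: loss of the rise would support redundancy, while persistence would point to another nuclease or impaired repair of direct breaks.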